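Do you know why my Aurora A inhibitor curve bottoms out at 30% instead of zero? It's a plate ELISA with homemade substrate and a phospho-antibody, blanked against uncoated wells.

Most likely your antibody also binds the unphosphorylated substrate. Uncoated wells don't subtract that signal, so even complete inhibition sits above zero.

Run coated wells without kinase, and others with kinase but no ATP, alongside your top inhibitor dose. If all three read about 30%, the inhibitor is working fully. Use the no-ATP wells as zero and vehicle wells as 100%, then refit. Your IC50 should barely change if the bottom was already free to float.

To shrink that background, titrate down the antibody and coating concentration, and block with 3% BSA in TBST. If lambda phosphatase treatment lowers it, the substrate was already phosphorylated, so dephosphorylate your stock and repurify it. If only the wells containing kinase read high, the antibody may be detecting autophosphorylated Aurora A stuck to the plate, so use less enzyme and wash harder.

If both controls are near zero, the residual activity is real. Check for inhibitor precipitation at the top doses, preincubate it with kinase for 15 to 30 minutes before adding ATP, and keep ATP near its Km and the reaction in its linear range. Then try 1 µM alisertib. Complete inhibition points to your compound's solubility or potency, while the same floor suggests a contaminating kinase and calls for a cleaner preparation.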